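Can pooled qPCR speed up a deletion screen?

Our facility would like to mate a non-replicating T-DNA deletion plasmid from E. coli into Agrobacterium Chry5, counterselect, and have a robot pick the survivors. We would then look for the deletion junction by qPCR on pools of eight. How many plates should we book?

Book a small run first. Suicide donors can give no detectable crossovers at this locus, and faster picking cannot create them. Check selection with a mock mating, delivery with a mobilizable replicating plasmid carrying the same resistance, and integration with junction PCR. Fix any failed control, and counterselect any real integrants.

A replicating donor can recover the Chry5 deletion, using resistance and GFP between the arms and sacB and a red marker on the backbone. With good controls but no integrants, build that donor and PCR-test the resistant, green, non-red sucrose survivors.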